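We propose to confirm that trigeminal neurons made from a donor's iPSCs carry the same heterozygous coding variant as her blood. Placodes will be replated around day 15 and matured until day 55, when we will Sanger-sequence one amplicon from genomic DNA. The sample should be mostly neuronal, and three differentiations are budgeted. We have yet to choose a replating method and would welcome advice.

Review: Obtaining a mostly neuronal sample means discarding other cells, and enrichment done during development can alter the very cells being enriched, by withdrawing cues that they rely on. Trigeminal placodes matured alone lose CGRP and become non-peptidergic, probably for want of a signal from the flat cells around them. A study of CGRP release would therefore have to carry the whole culture forward.

That shift may well happen in these dishes, but it cannot affect the answer. Peptidergic and non-peptidergic neurons express different genes while carrying the same inherited sequence, and sequence is all that this proposal measures. I recommend ordinary hand-picking. Transfer the placodes around day 15, mature them without the flat cells, and extract DNA on schedule.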